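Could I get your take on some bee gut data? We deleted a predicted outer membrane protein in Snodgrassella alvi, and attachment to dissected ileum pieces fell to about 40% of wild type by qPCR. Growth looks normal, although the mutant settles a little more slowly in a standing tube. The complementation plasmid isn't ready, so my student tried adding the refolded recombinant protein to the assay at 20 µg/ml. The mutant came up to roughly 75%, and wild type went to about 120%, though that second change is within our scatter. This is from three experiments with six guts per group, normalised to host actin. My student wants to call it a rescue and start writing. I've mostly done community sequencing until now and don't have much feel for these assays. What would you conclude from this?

You have a plausible attachment defect, but I wouldn't call this a rescue. Added outer membrane protein is unlikely to insert properly, and refolded preps can stick bacteria to tissue nonspecifically. Even well-folded protein might bridge the two if it binds both, so check whether it stays on washed bacteria. Wild type may have risen too.

Slower settling suggests reduced autoaggregation, so the mutant might bind normally but bring fewer cells per clump. Follow OD at the top of standing tubes, with and without protein, and image the tissue for clumps versus single cells.

Repeat the addition on both strains, alongside refolding buffer and an unrelated, similarly refolded membrane protein. Check inputs by qPCR, since clumping distorts OD and CFU, and analyse with experiment as a block.

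Your student can draft the methods now, but the main claim needs complementation, ideally backed by colonisation of microbiota-free bees.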